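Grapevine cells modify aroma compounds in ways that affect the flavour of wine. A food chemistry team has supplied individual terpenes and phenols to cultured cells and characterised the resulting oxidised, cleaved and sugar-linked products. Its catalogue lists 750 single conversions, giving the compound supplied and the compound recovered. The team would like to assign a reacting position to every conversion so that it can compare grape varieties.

The real conversion is substrate plus co-reactants giving product plus by-products. The catalogue keeps one term from each side. Consequently, a transferred sugar or inserted oxygen has no counterpart in the substrate, and any counterpart assigned to it creates fictitious bond changes.

We therefore match only what is shared, using the maximum common substructure (MCS). RXNMapper can violate this requirement, for instance by placing a terpene aldehyde's oxygen in a hydroxyl formed elsewhere. Budget for a deficit approaching twenty points in exact matches and a tripling of partial ones if you use it. LocalMapper shows no such deficit. The proposed cause is plausible but unquantified, and the ranking rests on little evidence, none of it applicable to balanced synthesis.

Alignment locates differences, whereas a label should locate where chemistry begins. Once charges and tautomers are standardised, heavy-atom counts and containment leave three possibilities.

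First, the substrate survives inside a bigger product. The site must then be the atom that acquired a neighbour, with the carboxyl carbon used for carnitine. Glutathione can change bond orders and defeat containment, so it is detected earlier and assigned to the atom bonded to its sulfur.

Second, a smaller product lies inside the substrate. The site is the carbon lost at the cut or, when a heteroatom is lost, its surviving neighbour. Ester hydrolysis begins at the carbonyl carbon, or at phosphorus or sulfur for inorganic esters.

Third, neither holds, and the case is complex. Oxidative dehalogenation points to the carbon carrying halogen. Fully matching skeletons point to altered hydrogen counts or charges. Other cases need a more permissive MCS to find altered environments. Epoxide hydrolysis receives both carbons, and lactone hydrolysis receives the carbonyl carbon.

Symmetric atoms are indistinguishable, so they share the label. Storing the rule applied lets you direct review towards the less reliable third class. Multistep, simultaneous and chiral-inversion changes fall outside this reasoning.

To verify the result, hand-check n = 1.96²p(1−p)/e² random entries, roughly 140 for expected accuracy 0.9 and margin 0.05. Score mappers separately for exact, partial and neighbour-only agreement, because mere overlap conceals spurious sites, and search partial matches for reassigned atoms.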